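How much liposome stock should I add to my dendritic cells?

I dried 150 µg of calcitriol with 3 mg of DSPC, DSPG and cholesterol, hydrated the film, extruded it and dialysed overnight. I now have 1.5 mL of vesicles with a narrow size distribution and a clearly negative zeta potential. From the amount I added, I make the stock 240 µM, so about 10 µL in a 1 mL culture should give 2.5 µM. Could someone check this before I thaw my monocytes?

Best answer: Your stock is probably nearer 5 µM. Although calcitriol is lipophilic, DSPC liposomes containing cholesterol keep only about 2% of it through extrusion and dialysis. Size and zeta potential look normal regardless.

Estimate the concentration in µM as 2.4 × µg added × fraction retained / final mL. Yours is 2.4 × 150 × 0.02 / 1.5 = 4.8 µM, so reaching your target would take half the culture volume.

Unless you need rigid vesicles, remake them with unsaturated DOPC in place of DSPC. Expect about 60% retention, giving roughly 145 µM and requiring about 17 µL per culture. Swapping DSPG for cationic DPTAP won't help.

These percentages rest on limited evidence, so check your own batch. Measure calcitriol by reversed-phase chromatography before extrusion and after dialysis. Percent loading is 100 × final concentration / initial concentration, corrected for volume change. Measure lipid too, to see whether you lost vesicles. Then dose from the measured content, alongside free calcitriol and empty liposomes at the same lipid dose.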